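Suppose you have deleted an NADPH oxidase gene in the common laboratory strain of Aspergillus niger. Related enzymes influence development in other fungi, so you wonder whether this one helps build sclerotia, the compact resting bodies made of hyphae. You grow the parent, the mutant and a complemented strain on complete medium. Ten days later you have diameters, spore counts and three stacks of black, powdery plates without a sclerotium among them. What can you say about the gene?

So far you can say nothing about its role in sclerotia. To see an ability lost, you must first get the parent to display it, and ordinary plates greatly understate what this parent can do. Give it the detergent Triton X-100 on a suitable agar and sclerotia can appear around every colony.

Please remember the agar along with the detergent. Malt extract, potato dextrose, oatmeal and Czapek yeast agars support induction. Aspergillus minimal and complete media do not, so supplementing your existing recipe would waste a week.

For each litre, use 30 g malt extract, 5 g mycological peptone, 15 g agar and 10 mL Triton X-100. That is 1% by volume. Pour some without Triton as well, in case a strain forms sclerotia with no stimulus.

Next, spread roughly 25–100 conidia on each 9 cm plate, so that every colony starts from one spore. A 100 µL aliquot at 250 conidia/mL makes counting comfortable. Incubate at 30°C under the same lighting throughout. Darkness is sensible, though its necessity is unproven.

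After six days, go to the stereomicroscope and examine the margins. Total the sclerotia on well-separated colonies and divide by how many such colonies you examined. Write down the plate's colony density and the proportion with sclerotia. Return on day 14, because a slow mutant may catch up.

What else could give you a zero? The mutant might tolerate detergent badly, so note its colony size on Triton, while measuring ordinary diameter and spore yield on separate plates without it. Or induction might have failed, so put the parent on the same batch in each of about three independent runs and compare within runs. If the parent will not respond, test 0, 0.05, 0.1, 0.5 and 1% Triton and another permissive agar.

The evidence behind this assay is qualitative, and you must learn typical counts from your own parent. We do not know the mechanism, so call your phenotype Triton-induced sclerotium formation. It does not demonstrate fertility.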